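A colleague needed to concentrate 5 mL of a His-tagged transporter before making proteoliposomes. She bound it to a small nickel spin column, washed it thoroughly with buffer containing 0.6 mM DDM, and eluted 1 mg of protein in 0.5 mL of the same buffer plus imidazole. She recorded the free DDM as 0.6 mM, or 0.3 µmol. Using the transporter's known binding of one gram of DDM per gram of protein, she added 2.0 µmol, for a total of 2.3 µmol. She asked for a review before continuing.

Her estimate is sound. A tenfold drop in volume deserves a second look when it comes from ultrafiltration, because the free detergent may then stay level or rise severalfold. The outcome depends on the device and the starting concentration, and cannot be read from micelle mass and nominal cutoff. Dilute DDM, for instance, runs through a 50 kDa polyethersulfone concentrator but collects in a regenerated cellulose one with the same rating.

Her spin column, however, captured the protein by its tag. No ultrafiltration membrane stood in the way of the micelles, and the thorough wash replaced the surrounding liquid with buffer of known composition. The free DDM in the eluate should therefore be close to that of the elution buffer.

The arithmetic also holds. Free detergent is 0.6 mM × 0.5 mL = 0.3 µmol. The bound milligram, at about 511 g/mol, contributes roughly 2.0 µmol, and she was right to include it because it is most of the total. She can proceed with 2.3 µmol.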